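When does "no response" mean "not pushed hard enough"? The inhibitor CX-5461 raises the stress protein p53 in cancer cells, but without glutamine its usual dose can fail, as though the pathway were blocked. A higher dose can bring the response back. The reason for the resistance is unknown.

Centrifuges can mislead too. A speed that pellets clusters of one form of the enzyme CaMKII misses most clusters of another, probably smaller or less dense ones, which a harder spin recovers. The mechanisms differ, but both tests inherit their strength from a more responsive case.

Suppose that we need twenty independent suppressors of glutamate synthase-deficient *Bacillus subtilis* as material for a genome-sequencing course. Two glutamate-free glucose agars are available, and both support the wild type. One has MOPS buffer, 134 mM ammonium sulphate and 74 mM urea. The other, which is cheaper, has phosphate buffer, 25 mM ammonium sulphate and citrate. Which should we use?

The wild type is our responsive case, so its growth vouches for neither agar. Ammonium takes the place of dose or speed, and the suppressors' inefficient aspartase route is the weak responder. The cheaper plates are likely to leave the course with nothing to sequence, probably because they underfeed that route. Recovering this bypass depends on substrate well above the standard level, so choose the first agar.

1. Confirm that it contains 134 mM ammonium sulphate (268 mM ammonium) and 74 mM urea.
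2. Grow a separate starter for each isolate wanted, wash the cells, and spread about 10⁷ per plate.
3. Incubate at 37°C for at least eight days, picking both early and late colonies.
4. If plates stay empty, recheck their nitrogen content before increasing the inoculum.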